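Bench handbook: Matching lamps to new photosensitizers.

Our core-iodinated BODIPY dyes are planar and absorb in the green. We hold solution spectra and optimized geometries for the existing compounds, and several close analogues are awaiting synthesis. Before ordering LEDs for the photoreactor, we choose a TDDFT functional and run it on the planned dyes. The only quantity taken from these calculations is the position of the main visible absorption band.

Strong spin–orbit coupling in such dyes comes through high iodine lone-pair states, so simulations of triplet formation must place those states correctly. Here we need only the bright ππ* band, which they barely shift, and the ordinary benchmark is sufficient.

1. Calculate the lowest few singlets of the existing dyes with several functionals, because their spectra provide the reference.
2. Keep whichever best tracks the measured maxima, including B3LYP, since band position is the goal.
3. Predict the analogues with identical settings and subtract the average error, because close relatives tend to share it.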